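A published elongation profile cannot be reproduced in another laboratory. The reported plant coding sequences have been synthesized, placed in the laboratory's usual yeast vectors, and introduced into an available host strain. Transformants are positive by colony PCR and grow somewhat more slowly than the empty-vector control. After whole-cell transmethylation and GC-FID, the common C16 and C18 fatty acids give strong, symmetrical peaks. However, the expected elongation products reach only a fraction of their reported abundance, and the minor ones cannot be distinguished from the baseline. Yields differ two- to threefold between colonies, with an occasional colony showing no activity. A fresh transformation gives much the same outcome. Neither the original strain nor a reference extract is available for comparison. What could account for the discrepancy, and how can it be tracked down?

The likeliest cause is weak or unstable expression in your vector and host combination. Slow growth and variable colonies suggest selection against high expressers, which colony PCR would not reveal.

- Test plasmid retention by plating harvested cells on selective and nonselective media, and sequence plasmids rescued from an inactive colony. If they are unstable, use galactose-inducible constructs kept on glucose until a raffinose preculture, and move to centromeric or integrated versions if variation persists.
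- The host or construct design may differ critically. Check the published methods for promoter, ploidy, elo deletions, coexpressed partners, substrate feeding, tags and codon usage, and match them. For galactose induction, confirm that your strain is Gal positive.
- Culture conditions may limit yield. Compare 20 and 30 °C at 24, 48 and 72 hours. If a synthase paired with a CER2-like protein still lacks its longest products under GAL1, try the constitutive GPD promoter on glucose for 72 hours, since the expression regime can affect chain length as well as amount.
- Long chains may be lost during analysis even when C16 and C18 look perfect. Run an equal-mass C16 to C30 FAME mix, and if the response falls off, try a hotter inlet or pulsed splitless injection. Concentrate extracts to reveal minor products.

Run the standard mix first, then compare retention and yield in six colonies, using an internal standard and the published units. If yield tracks retention, fix stability. If it does not, test FAE1 in the same vector as a benchmark, rebuild the published genotype and request the authors' plasmids.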